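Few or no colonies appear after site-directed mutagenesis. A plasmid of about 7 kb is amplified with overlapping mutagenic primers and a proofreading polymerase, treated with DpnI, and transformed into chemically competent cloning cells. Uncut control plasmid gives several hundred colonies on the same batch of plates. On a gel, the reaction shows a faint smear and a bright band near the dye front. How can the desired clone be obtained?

The bright band near the dye front is most likely primer dimer. Fully overlapping primers can anneal to each other in preference to the template, leaving little full-length product. The most reliable fix is to redesign them in one of two ways:

- Use partially overlapping primers that share 15 to 20 bases at their 5' ends, including the mutation, and each have 15 to 20 further template-matching bases at the 3' end. The product can be transformed directly after DpnI.
- Use back-to-back primers with the mutation in one, then phosphorylate, ligate and digest with DpnI. This is the better choice for insertions and deletions.

For a 25 µL reaction with hot-start Q5 or similar, start with 5 ng of plasmid and 0.5 µM of each primer. Run 25 cycles with a 4 minute extension at 72 °C and an annealing gradient of about 58 to 70 °C. Add 3% DMSO if the template is GC-rich. Look for a 7 kb band, digest the best reaction with DpnI for an hour at 37 °C, and transform 2 to 5 µL into 50 µL of cells. Recover for an hour in SOC and plate everything.

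While new primers are on order, the existing pair can often be rescued by running each primer in a separate reaction for 5 to 10 cycles with about 50 ng of template, then combining them for another 18.

Check the cells' efficiency as well. Several hundred colonies from 10 pg of control is adequate, but from 1 ng it is under a million per µg, which is too low. Aim for around 100 million per µg.

If there is still no full-length band, amplify the plasmid as two shorter overlapping fragments, pairing each mutagenic primer with a backbone primer, and join them by Gibson assembly. Sequence three colonies, ideally across the whole plasmid, watching for duplicated primer sequence at the mutation site.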